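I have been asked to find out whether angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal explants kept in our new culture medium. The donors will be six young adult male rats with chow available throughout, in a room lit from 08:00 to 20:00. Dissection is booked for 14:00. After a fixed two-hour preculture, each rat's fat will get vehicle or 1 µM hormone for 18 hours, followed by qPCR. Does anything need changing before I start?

I would worry if the fat were coming out at lights-on, at mid-dark or after a 12-hour fast, since angiotensin II doesn't detectably lower LPL mRNA in those explants. My rats keep their chow, though, and 14:00 is six hours after their lights come on. That is exactly the condition in which this depot responds. The preculture is fixed and each animal supplies its own vehicle control, so I have no reason to add a comparison of collection times. I'll keep the booking and run the experiment as written.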